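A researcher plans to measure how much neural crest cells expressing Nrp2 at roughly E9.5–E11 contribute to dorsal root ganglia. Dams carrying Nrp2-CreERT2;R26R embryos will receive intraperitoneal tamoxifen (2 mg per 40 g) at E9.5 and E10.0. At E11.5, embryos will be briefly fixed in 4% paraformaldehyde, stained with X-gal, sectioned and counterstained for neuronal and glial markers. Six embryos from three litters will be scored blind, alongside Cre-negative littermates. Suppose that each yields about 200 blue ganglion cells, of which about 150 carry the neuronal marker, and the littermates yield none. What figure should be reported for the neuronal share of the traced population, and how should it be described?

The label begins with recombination in an Nrp2-expressing cell. CreERT2 can leak without tamoxifen, and Cre-negative littermates test only background staining. However, leak is usually sparse compared with induced labelling, and these embryos have had little time to accumulate it. Even if a tenth of the blue cells arose that way and all were non-neuronal, the induced neuronal share would move only from 75% to 83%. Vehicle-treated Cre-positive embryos would confirm the window, but leak is unlikely to alter the reading.

Tamoxifen acts for roughly a day after each dose, matching the intended interval, although it can also label cells that express Nrp2 after reaching the ganglion. Labelled cells then divide, and some descendants settle elsewhere, while other Nrp2-expressing cells never recombine. The final count therefore covers only labelled descendants within the ganglia, and cannot give their share of all ganglion cells.

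The figure to report is about 75% (150 of 200), described as the proportion of Nrp2-lineage-labelled dorsal root ganglion cells that carry the neuronal marker at E11.5, following tamoxifen at E9.5 and E10.0. The remaining quarter should be called glial only where marker-positive, since some will still be progenitors.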